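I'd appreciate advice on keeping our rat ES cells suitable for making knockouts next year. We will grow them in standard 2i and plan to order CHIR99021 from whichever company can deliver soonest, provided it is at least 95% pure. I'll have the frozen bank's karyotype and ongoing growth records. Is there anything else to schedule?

Keep ordering your proven CHIR99021. An equally pure-labelled alternative can leave half your cells or more aneuploid within a few passages, with nothing obvious in the growth records.

If you must change, allow a week plus karyotyping. Thaw one unexposed bank vial into parallel cultures containing old or new inhibitor at 3 µM, plus 0.5 µM PD0325901. Passage every 48 hours at least three times, then count about 55 metaphases each, blind. Change companies only if euploidy is high enough for your knockouts and the 95% interval on the difference rules out an intolerable fall.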